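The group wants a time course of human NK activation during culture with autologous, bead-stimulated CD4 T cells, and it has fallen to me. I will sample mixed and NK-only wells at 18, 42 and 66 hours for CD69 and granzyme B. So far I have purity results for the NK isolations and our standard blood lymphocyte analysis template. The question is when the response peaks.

That template demands that NK cells lack CD3 and CD4. In these cultures they can collect CD3 during brief encounters, and much of the population may be CD4-dim by my last harvest. Responding cells drifting out of the gate could look like a fading response.

The essential step therefore comes before plating. I will label the purified NK cells with 5 µM CFSE for 10–15 minutes at room temperature, quench, wash thoroughly and seed both conditions from that tube. I also need unlabelled wells of each cell type and a free FITC channel.

At each harvest, I will separate cells with EDTA and pipetting and count every live CFSE-positive singlet, including those with CD3 or dim CD4. They should express CD56 and have single-cell scatter. At 66 hours I must check that division has not blurred the dye boundary.

Evidence for this effect comes from few donors, and I cannot assume its size at 18 hours. I will log the fraction the template would exclude for each donor and time, and plot CD69 both ways.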